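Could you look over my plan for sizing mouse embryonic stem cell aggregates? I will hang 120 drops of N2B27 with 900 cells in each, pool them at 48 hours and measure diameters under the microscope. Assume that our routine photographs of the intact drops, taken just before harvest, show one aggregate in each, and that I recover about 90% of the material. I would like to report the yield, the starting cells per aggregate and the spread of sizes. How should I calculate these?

You can use the ordinary calculation, in which each drop stands for one aggregate.

That calculation often fails in this medium. At around your seeding number, mouse embryonic stem cells in N2B27 drops form several aggregates of unequal size, whereas drops with serum and LIF give one. Counting drops then understates the number of aggregates and overstates the cells in each, which is why round-bottomed 96-well plates are the usual choice for single aggregates in N2B27. However, the behaviour could vary with the line, the medium preparation or the drop shape, and photographs showing one per drop at harvest settle the matter for your experiment.

1. File the photographs with the run, since they document the count before pooling could cause any loss or fusion.

2. Calculate the expected yield as the number of drops multiplied by the fraction recovered. For you, that is 120 × 0.9, or 108 aggregates.

3. Report the starting number as 900 cells seeded per aggregate. Use the word "seeded", because some cells may fail to join and the others will go on dividing.

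4. Harvest gently with a wide-bore tip into a non-adherent dish. Spread the aggregates out and image them promptly, so that they have no time to fuse.

5. Count what you collected. If the total is far below 108, look for material left on the lid, fused pairs or a debris filter that is rejecting small aggregates.

6. Measure each projected area, A, on calibrated images, and convert it to an equivalent diameter with d = 2 × √(A/π).

7. Give the mean, the standard deviation and the full distribution of diameters. Equal seeding should give similar sizes, but any claim of uniformity should rest on these measurements.

Go ahead with the 120 drops as planned, and count each as one aggregate.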